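A target can seem unresponsive simply because the agent never gets to it. I met this twice in today's reading.

A reagent aimed at a transporter's inward-facing cysteine may block binding only partly, even in excess, because too little crosses the cell membrane. With enough detergent, the block can become complete.

An active antibiotic can also look useless against biofilm inside implanted catheter pieces, probably because host tissue plugs them. Splitting the tubes before implantation exposes the bacteria. Both weak responses invite a biological explanation for a delivery problem.

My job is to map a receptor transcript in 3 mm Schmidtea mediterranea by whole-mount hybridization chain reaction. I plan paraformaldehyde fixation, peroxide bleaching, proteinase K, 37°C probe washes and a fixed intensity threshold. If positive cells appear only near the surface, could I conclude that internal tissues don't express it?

My probes, like the reagent and the drug, come from outside, and fixed tissue is my membrane or plug. Faint internal cells could fall below threshold, so I couldn't claim absence.

I can't just copy the detergent fix, since SDS doesn't help these worms. Proteinase K improves penetration but barely brightens cells. DEEP-Clear S1 markedly improves both, perhaps by loosening tissue, and protease adds nothing to it. I'll substitute S1 after bleaching, for 30 minutes at 37°C. I'll wash probes out at room temperature for roughly triple the signal, and avoid Scale S4 mountant, which abolishes it. Before interpreting any blank, I'll require a known deep transcript to show in the same optical planes.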